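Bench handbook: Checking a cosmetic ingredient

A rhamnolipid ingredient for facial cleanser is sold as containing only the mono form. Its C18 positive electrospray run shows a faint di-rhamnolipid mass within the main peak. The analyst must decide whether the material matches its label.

1. Overlay both ion traces before rejecting the material. Electrospray can apparently add rhamnose (146.0579 Da) as well as remove it, so the heavier ion need not be an impurity or the parent.

2. Treat a weak, exactly coeluting di-rhamnolipid signal as a suspected artifact, because the genuine compound normally elutes earlier.

3. Run both standards to confirm that they separate and to identify the main peak. Check whether pure mono-rhamnolipid at matching concentration generates the heavier ion, since evidence for addition is limited and intensity alone is not proof.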